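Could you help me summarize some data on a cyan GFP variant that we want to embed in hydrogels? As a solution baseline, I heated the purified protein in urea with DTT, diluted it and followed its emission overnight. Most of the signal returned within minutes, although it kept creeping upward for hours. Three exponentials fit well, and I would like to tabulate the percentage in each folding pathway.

That hours-long creep is on the timescale of chromophore maturation. Even unreduced preparations can apparently contain immature protein, typically contributing 10–20% of recovery, and calling it a pathway shrinks the true folding percentages.

Repeat the denaturation with 5 mM dithionite, dilute into aerated buffer without it, and fit F = A[1 − exp(−kmat·t)]. Do not borrow GFP's value of about 0.02 min⁻¹, since variants differ. If your slowest rate matches kmat within uncertainty, list that phase as inferred maturation and divide each of the two faster amplitudes by their sum. Otherwise, investigate aggregation or trapped intermediates.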